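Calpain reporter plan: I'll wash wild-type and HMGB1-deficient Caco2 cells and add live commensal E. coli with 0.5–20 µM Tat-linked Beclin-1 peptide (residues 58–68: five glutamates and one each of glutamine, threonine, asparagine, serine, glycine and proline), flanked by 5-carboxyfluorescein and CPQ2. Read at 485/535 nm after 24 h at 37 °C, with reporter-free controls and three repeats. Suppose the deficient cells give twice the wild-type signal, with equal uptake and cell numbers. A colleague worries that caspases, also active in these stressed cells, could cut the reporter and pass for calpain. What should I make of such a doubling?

Your colleague's worry depends on there being a usable caspase site between the fluorophore and quencher. Caspases strongly prefer to cut after aspartate, and your peptide has none, nor does the usual Tat sequence. They can cut after glutamate, of which you have five, but generally much more slowly and only in a suitable sequence context. To explain the doubling, that weak activity would have to supply as much extra product as the entire wild-type signal. That is unlikely even over 24 hours. The established caspase sites in Beclin-1 also lie outside this segment.

I would give a little more thought to other proteases, since a Tat peptide passes through endosomes and shares the well with live bacteria. Some background cleavage is likely, and your reporter-free wells won't measure it. However, both lines receive the same bacteria and take up equal amounts of reporter, so shared background would tend to shrink the ratio. Producing the doubling would require a large genotype difference in those other activities. That is possible, but calpain is the more economical explanation, given HMGB1's role in protecting Beclin-1 from it.

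I would read the result as twice the accumulated reporter signal in HMGB1-deficient cells, most likely from increased calpain-mediated cleavage, with caspases an unlikely direct contributor. It need not mean exactly twice the enzyme activity, because this is a cumulative endpoint. To firm up the attribution, show that calpain inhibition or CAPNS1 knockdown removes the excess.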